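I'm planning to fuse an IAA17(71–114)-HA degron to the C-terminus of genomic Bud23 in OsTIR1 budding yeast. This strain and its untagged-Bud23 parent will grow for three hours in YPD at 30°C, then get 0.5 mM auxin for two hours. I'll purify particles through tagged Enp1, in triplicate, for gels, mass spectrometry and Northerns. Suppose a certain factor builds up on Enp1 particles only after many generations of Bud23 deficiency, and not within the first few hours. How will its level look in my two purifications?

Let's start with how long the cells actually lack Bud23. Yeast double in roughly 90 minutes in YPD, and auxin depletion typically takes tens of minutes. The three hours of initial growth come before depletion, so we get about one generation of deficiency. Our factor needs many.

We should ask whether that clock could have started earlier. OsTIR1 can cause some degradation without added auxin, and a tag can impair function. Either would affect the tagged strain from its construction onwards while sparing the parent. To change our answer, though, it would have to reduce Bud23 activity enough to cause a sustained assembly defect. Basal loss in yeast is usually partial and tolerated, and nothing here points to a severe case. Because real Bud23 deficiency slows growth markedly, comparing the two strains without auxin gives us an easy check.

Next, what do we measure? Gels and mass spectrometry report protein recovered with Enp1, while Northerns identify the accompanying RNA. Enp1 sits on both early 90S and later pre-40S particles, so acute depletion can shift that mixture and change other proteins' shares of the total. We should normalise to Enp1, but such a shift would not reproduce a build-up that takes many generations.

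We therefore expect the factor at about the same baseline level in both purifications, or undetected in both if it is normally absent, even while early responders and pre-rRNAs change. That would not exclude its accumulation during chronic deficiency. To see that, we would need prolonged depletion or a bud23 deletion strain.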